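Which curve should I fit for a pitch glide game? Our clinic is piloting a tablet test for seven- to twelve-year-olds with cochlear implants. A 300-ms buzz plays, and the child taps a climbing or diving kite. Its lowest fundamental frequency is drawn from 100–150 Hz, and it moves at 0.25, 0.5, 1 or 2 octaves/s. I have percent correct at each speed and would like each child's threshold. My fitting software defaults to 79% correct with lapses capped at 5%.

Each tap reflects both how the buzz moved and how high it sounded. High buzzes draw "climbing" answers despite your randomization, and steep dives start high enough to draw them too. Pooled percentages conceal this, so change the game before choosing a curve.

Show three kites. The first plays a sweep of random direction, and the others play its copy and its reversal, shuffled. Ask which differs from the first. All three cover identical frequencies, which largely removes the pull of height, although success no longer proves that children can name direction.

Your speeds are also too slow, as implanted children average roughly 2.5 octaves/s. That estimate is provisional, so practice at 11, test doublings from 0.17 to 11, and then bracket each child.

Fit separate Weibull curves against log speed for rising and falling targets. Replace the lapse cap with a Gaussian prior of 0 ± 30%, because some children never reach 79%. Report the speed where z(P_rising) + z(P_falling) = 0.77, with z the inverse normal of fitted accuracy, or "unmeasurable" if there is no crossing.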